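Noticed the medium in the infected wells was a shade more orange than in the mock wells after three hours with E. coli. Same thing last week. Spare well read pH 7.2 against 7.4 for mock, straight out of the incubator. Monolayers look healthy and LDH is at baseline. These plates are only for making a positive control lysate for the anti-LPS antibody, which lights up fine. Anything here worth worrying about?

No, nothing here is worth worrying about. E. coli produce acid as they metabolize the glucose in the medium, and phenol red shows a drop from 7.4 to 7.2 as just that slight orange shift. That pH is comfortable for the cells, as your healthy monolayers and baseline LDH confirm, and it won't affect LPS detection.

Carry on as you are. Since the lysate works, freeze a batch in single-use aliquots to save yourself making it every week.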